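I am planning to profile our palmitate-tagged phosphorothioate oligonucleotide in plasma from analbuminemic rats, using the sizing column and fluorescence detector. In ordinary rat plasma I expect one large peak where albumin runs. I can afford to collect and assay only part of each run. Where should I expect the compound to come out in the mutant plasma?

My first guess would be the lipoprotein fractions, but collecting only those could lose the main peak. In albumin-knockout mouse plasma, this chemistry can stay largely at 60–80 kDa, perhaps on histidine-rich glycoprotein or transferrin. Rats may differ, so I need to look. Sites divided by Kd will give me candidates, and only depletion with add-back will give me a name. I'll check for residual albumin, run both plasmas together with free-probe and unconjugated controls, and view the full traces before choosing fractions. I'm keeping the 60–80 kDa window in my collection plan.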